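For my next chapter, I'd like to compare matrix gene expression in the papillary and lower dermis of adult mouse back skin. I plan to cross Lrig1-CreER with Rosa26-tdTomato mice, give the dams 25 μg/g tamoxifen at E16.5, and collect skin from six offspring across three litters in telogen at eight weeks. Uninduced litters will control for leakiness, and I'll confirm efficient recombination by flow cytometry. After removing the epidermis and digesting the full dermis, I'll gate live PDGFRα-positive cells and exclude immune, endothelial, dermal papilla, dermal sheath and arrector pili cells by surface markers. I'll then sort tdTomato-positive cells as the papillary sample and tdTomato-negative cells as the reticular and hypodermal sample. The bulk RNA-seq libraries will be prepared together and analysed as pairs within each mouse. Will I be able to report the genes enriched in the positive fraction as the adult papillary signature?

Your tdTomato label will tell you that a cell's ancestor expressed Lrig1 around E16.5. At that stage this favours upper dermal fibroblasts, but you are collecting more than eight weeks later, after the skin has expanded, follicles have cycled and the fat layer has developed. Descendants stay red wherever they end up, and once you digest the full dermis, you lose any record of their depth.

Some possible problems are already covered. Lrig1 also labels epithelium, and the upper lineage contributes to dermal papilla, sheath and arrector pili, but your gates should remove those. Uninduced litters address leakiness. Tamoxifen acts on oestrogen receptors, and a knock-in driver can cost a copy of Lrig1, which restrains EGF receptor signalling. Either could affect matrix genes, but the drug will be long gone and both fractions share the same exposure and genotype, so I expect these effects to be secondary.

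What pairing cannot fix is the identity of the fractions. Tamoxifen remains active for a day or more while the dermal lineages are still separating, and labelled descendants may later settle deeper. Meanwhile, any papillary cell whose ancestor escaped recombination goes into your supposedly reticular sample. Flow cytometry can show plenty of red cells without revealing either problem. Missed papillary cells would mostly dilute real differences, but deep red cells could give you genes that reflect ancestry and that you would wrongly attribute to position. All six mice could agree and still share that error.

So no, I am confident that this design alone would not support an adult papillary signature, though I cannot say how much mixing you will find. Since your chapter is about adult layers, I would define the samples by adult position. Use laser capture to collect papillary and lower dermis from eight-week telogen sections, avoiding follicles and muscle, and keep your paired analysis. The papillary layer is thin and the captured tissue will contain other cell types, so pilot the RNA yield first, then confirm your leading matrix genes by in situ hybridisation alongside Pdgfra.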